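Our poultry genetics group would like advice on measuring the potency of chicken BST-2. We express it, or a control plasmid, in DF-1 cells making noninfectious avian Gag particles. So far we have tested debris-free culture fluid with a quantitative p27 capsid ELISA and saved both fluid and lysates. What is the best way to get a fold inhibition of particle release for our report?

First establish how much of that p27 is in particles. Your kit also sees soluble capsid, which may become the majority once particles are tethered. In p24 systems, this can shrink an effect of around 20–40-fold to an apparent 5–8-fold. It is not seen consistently across labs, so DF-1 cells need their own check.

Set aside some fluid from every culture, and centrifuge identical volumes of the rest at 23,000 g for three hours. Determine total p27 in the starting fluid, the pellet and the liquid above it. Resolve any shortfall, because a lost BST-2 pellet would mimic potency.

Next, divide pellet by input for each condition. If these proportions are alike, your existing comparison will do. Otherwise, use control pellet p27 divided by BST-2 pellet p27, each adjusted for lysate Gag. This assumes similar Gag content per particle.

Finally, blot serial dilutions of the control pellet to find which matches the BST-2 pellet, watching for uncleaned-up processing differences, as the kit may miss uncleaved Gag. Until then, report the antigen change and say that particle inhibition is probably at least that large.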